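An untreated mouse lung already contains carbon monoxide. A drug that slowly releases the gas can work without detectably raising the lung's total, probably because the large, variable natural pool swamps a small, brief addition.

Neuroscientists meet a related difficulty when stimulating the cerebellum with alternating current. Downstream neurons often fire at two opposite points in each cycle. The standard timing score lets those peaks cancel, so a tightly driven cell looks indifferent. Both measurements lose an effect by merging unlike contributions.

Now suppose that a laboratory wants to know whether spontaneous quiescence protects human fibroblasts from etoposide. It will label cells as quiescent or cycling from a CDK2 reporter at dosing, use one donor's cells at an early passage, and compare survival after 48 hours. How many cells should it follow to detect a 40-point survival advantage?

That depends on whether each label still covers one kind of cell, because mixing shrinks the difference being sought. In epithelial cultures, stress drives many cycling cells into quiescence, and they survive better. Fibroblasts may do the same. Such converts would obscure the vulnerable cells much as background gas obscures the dose. If three quarters convert and survive like already quiescent cells, 40 points becomes 10, requiring roughly sixteen times as many cells.

Unlike opposed firing peaks, these contributions can't be untangled by recalculating the original data. Before fixing numbers, run a pilot that reads CDK2 every 12 minutes, from a day before dosing to two days after. Separate already quiescent, converting and persistently cycling lineages, then size the experiment to supply enough of the scarcest class. Budget also for p21-knockout cells, checked for loss of quiescence, with drug and vehicle. If quiescence protects, the drug should cost them more.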